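## Lead reagent ions can fall further than the chlorine signal

Chlorine can be measured by converting it to HCl in a plasma, ionizing that with nanosprayed lead ions and detecting PbCl⁺. With about 20 µmol/L chlorine and 500 µmol/L phosphorus as glyphosate, the reagent ions (PbOH⁺, PbNO₂⁺, PbNO₃⁺) lose nearly a third of their intensity at the peak apex. The PbCl⁺ peak area loses only about a tenth. Scaling the area by reagent ion loss would therefore report about 30% more chlorine than you added.

One possible explanation is that PbH₂PO₄⁺, which appears with this matrix, still ionizes HCl, though that reaction isn't established. The gap could instead be an artifact: chlorine impurity in the glyphosate could add signal, and an apex reading can exaggerate depletion across a whole peak.

## Measure suppression with chlorine itself

Measuring the chlorine response directly is workable under either explanation. It costs extra injections and hasn't been shown to give more accurate concentrations than reagent ion scaling.

1. Spray 1 mmol/L lead nitrate, with plasma oxygen at 90 mL/min.
2. Inject clean solvent and your matrix, each with and without 20 µmol/L added chlorine, for example as chloramphenicol.
3. Subtract each unspiked PbCl⁺ area from its spiked partner, so that chlorine already present cannot hide suppression.
4. Divide the matrix response by the clean response. If the ratio differs from one by more than your method tolerates, dilute, or use matrix-matched calibration or standard addition. Subtract any reagent blank.

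## Check before scaling by reagent ions

Run 0, 10 and 20 µmol/L added chlorine in solvent and matrix, in triplicate. Use flat-topped injections, reading PbCl⁺ and reagent ions on the same plateau. Compare the matrix-to-solvent slope ratio with the fraction of reagent ions remaining.

If the ratio is clearly higher, the gap survives both artifacts, so don't scale. This doesn't identify which ion reacts. If both fall equally, scale only plateau readings in that matrix, never areas by apex dips. If neither falls, calibrate normally, subtracting blanks.

## Where ordinary calibration holds

The gap is known only for lead with chloramphenicol and glyphosate, on one instrument, and is clear only near 500 µmol/L phosphorus. It isn't established for other metals, matrices, chlorine levels or chromatographic gradients.

Near 100 µmol/L phosphorus, the chlorine signal looks intact, but reagent ions drop about a tenth, so impurity could hide a small loss.

Use ordinary external calibration for clean samples, or about 20 µmol/L chlorine in 10 mmol/L thiourea, where both signals barely change. Elsewhere, treat a reagent ion dip as a warning, and let the blank-corrected chlorine response decide the correction.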